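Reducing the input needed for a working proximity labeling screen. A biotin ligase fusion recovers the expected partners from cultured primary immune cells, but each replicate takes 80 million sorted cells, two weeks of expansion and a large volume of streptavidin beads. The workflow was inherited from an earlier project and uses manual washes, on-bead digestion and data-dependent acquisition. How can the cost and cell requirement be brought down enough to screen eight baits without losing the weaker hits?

Switch to data-independent acquisition (DIA) and scale down the beads first. DIA reduces the missing values that cost you weak hits, while fewer beads mean less background and less streptavidin in the digest. I'd aim for 10 to 20 million cells per replicate, though only a titration will establish your limit.

Work in this order:

- Compare DIA with your current method on leftover digest, which costs no cells. Library-free analysis in DIA-NN or Spectronaut is sufficient.
- Titrate the beads, trying 5, 10, 25 and 50 µL of slurry per mg of protein. Choose the smallest amount that clears the biotinylated smear from the flow-through. Wash cells thoroughly before lysis, since free biotin consumes capacity.
- Reduce handling losses by lysing in 200 to 300 µL and using low-bind plastics. Keep the washes stringent but smaller, and automate them if a magnetic processor is available.
- Keep on-bead digestion, using about 0.2 to 0.5 µg of trypsin in 30 to 50 µL, followed by one cleanup. Inject most of the sample. If streptavidin peptides still dominate, try protease-resistant beads.

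Then split one labeled batch of your working bait into 40, 20, 10 and 5 million cells, in triplicate with matched controls. Define a panel of weak but reproducible hits from your existing data beforehand, and choose the lowest input that preserves their enrichment over control. Total identifications can mislead. Allow about twofold headroom for baits that express less well.

For the screen, keep three or four donors, since losing replicates sacrifices weak hits first. Baits in the same compartment can share a localization-matched control within each donor and batch. Sorting early and expanding the positive cells also cuts sorter time, and lower input should shorten expansion.

If weak hits still disappear, try TMT with modest fractionation, accepting extra reagent cost and some ratio compression. Alternatively, screen all eight at low input and repeat the best two or three at full depth.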